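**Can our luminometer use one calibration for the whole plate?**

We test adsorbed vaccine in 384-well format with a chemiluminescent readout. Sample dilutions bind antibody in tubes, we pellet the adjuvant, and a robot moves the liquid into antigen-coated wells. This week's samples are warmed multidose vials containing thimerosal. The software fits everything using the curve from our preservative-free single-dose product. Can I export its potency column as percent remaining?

That column could make degraded vials look intact. Thimerosal rides along with the transferred liquid and can reduce peak signal and change the slope, seemingly by harming the coating or antibody. Your software interprets dimmer wells as extra antigen.

Run unwarmed multidose vials of identical composition alongside. Fit their four-parameter logistic curve, lock its plateaus and slope for the warmed vials, and calculate 100 × unwarmed EC50/warmed EC50, where EC50 is the midpoint concentration. The effect's size with luminescence is uncertain, so overlay both products' unwarmed curves to see it.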